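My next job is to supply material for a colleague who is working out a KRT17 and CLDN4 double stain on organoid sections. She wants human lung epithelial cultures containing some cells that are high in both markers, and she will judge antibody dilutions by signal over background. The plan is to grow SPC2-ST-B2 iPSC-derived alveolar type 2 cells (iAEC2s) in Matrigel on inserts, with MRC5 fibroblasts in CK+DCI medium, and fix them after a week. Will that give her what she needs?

I know this combination causes trouble when the aim is to benchmark iAEC2s against primary type 2 cells. Within a week, MRC5 cells in CK+DCI lower SFTPC and NKX2-1 in this line, and a subset high in KRT17, KRT8 and CLDN4 appears. That distorts a comparison of type 2 identity, which is why iAEC2s for such work are grown feeder-free even when the primary cells have feeders.

Here, though, cells high in KRT17 and CLDN4 are exactly what she has asked for. She isn't measuring baseline identity, so the drop in SFTPC costs her nothing. Leaving out the fibroblasts would weaken the very markers she wants to stain.

Whether those cells convert from SFTPC-positive ones or expand from an existing minority is unsettled, but either origin serves for titrating antibodies. She also doesn't need them to be identical to the fibrotic lung cells they resemble.

I will go ahead with the coculture, seeding five MRC5 cells per iAEC2 on inserts in CK+DCI, and fix the cultures for her on day seven.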